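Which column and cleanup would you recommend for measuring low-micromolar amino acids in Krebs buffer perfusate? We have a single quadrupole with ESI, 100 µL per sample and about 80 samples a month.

I'd derivatise with AQC (the AccQ-Tag reagent) and use a C18 column, with no separate desalting. Krebs contains roughly 145 mM sodium, which suppresses underivatised amino acids badly. The derivatives are retained while the salt washes through, and their higher masses give a single quadrupole a much cleaner background.

Spin the perfusate and add a carbon-13/nitrogen-15 labelled amino acid mix to about 5 µM. Combine 10 µL with 70 µL of borate buffer and 20 µL of reagent, vortex immediately, and heat at 55 °C for ten minutes. If the perfusate contains albumin, first precipitate it with three volumes of acetonitrile, dry the supernatant and redissolve in the original volume. Neutralise any acidified samples, because the reaction needs a pH of about 8 to 10.

A 2.1 × 100 mm column such as HSS T3 works well at 0.4 mL/min and 45 °C, with 0.1% formic acid in water and acetonitrile. Start by holding 1% organic for a minute, ramp to about 30% over twelve minutes, then wash. Inject 1 to 2 µL and divert the salt front to waste, checking that you don't lose histidine. Use positive mode with timed SIM windows at the protonated amino acid mass plus 170, or plus 340 for doubly tagged lysine, ornithine and cystine. Confirm that leucine and isoleucine separate.

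Calibrate in Krebs from about 0.25 to 50 µM, and run blanks of buffer passed through the rig, since background serine, glycine and alanine often set the detection limit. Make glutamine standards fresh, and keep the reagent dry.

If kit cost matters, buy AQC separately or use FMOC chloride, which is cheaper but needs its excess quenched. Amide or zwitterionic HILIC after fourfold dilution in acetonitrile is simpler if you only need a few strongly ionising amino acids. I'd skip cation exchange cleanup, since the sodium competes for binding and recoveries are uneven.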